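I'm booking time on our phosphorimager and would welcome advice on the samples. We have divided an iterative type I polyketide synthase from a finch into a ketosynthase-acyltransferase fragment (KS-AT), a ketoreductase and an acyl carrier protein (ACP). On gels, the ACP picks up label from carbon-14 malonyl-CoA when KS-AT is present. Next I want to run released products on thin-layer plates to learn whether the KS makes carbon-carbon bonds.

Put reactions containing *E. coli* holo-ACP on your first plate, beside those containing finch ACP. An excised carrier can take up label yet yield no product with a working KS, even after its boundaries and conditions are changed. A naturally independent carrier may succeed. That rescue rests on one bird enzyme, so let your paired lanes test it.

Match holo concentrations, confirm malonyl loading of both carriers with and without AT, and check KS priming with labeled acetyl donor. Incubate 100 µM carrier, 5 µM each of KS-AT and ketoreductase, 50 µM each of acetyl-CoA and labeled malonyl-CoA, and 4 mM NADPH at pH 7.5 for three hours at room temperature. Hydrolyze in 0.35 M KOH at 65 °C for 20 minutes, acidify and extract with ethyl acetate.

Look for a spot that migrates with 3-hydroxybutyrate and is suppressed by cerulenin. If only the bacterial carrier gives it, your KS works and the finch carrier is implicated. Two blank lanes settle nothing: check the reductase, suspect the KS fragment and try the intact synthase.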